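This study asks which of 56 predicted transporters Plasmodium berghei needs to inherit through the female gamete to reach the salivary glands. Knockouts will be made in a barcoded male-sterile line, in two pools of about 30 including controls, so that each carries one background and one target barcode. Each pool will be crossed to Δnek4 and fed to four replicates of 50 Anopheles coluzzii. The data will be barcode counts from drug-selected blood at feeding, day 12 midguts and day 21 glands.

We will validate the female-only line before scoring any gene, because normal blood growth cannot establish neutrality after fertilization. We will use Δhap2, since the Δmap2 barcode tends to fall below half and vary widely in oocysts and sporozoites despite a stable 50% in blood. As this preference rests on little evidence, a pilot will run through to glands.

For every replicate and stage, we will calculate background reads / (background + target reads). A fall from 50%, or scatter clearly exceeding that among blood replicates, will prompt a change of line and make any hits provisional.

Once the line passes, each target's mosquito frequencies will be divided by its frequency in the fed blood. Denominators will exclude background reads, which prevents general inflation but cannot remove genetic interactions. Targets starting below about 1% will be flagged.

Known transmission-defective controls must be depleted. A wild-type pool will test for interactions in blood, and clonal knockouts will confirm hits. Unchanged targets will not be called dispensable, because paternal alleles may rescue them.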